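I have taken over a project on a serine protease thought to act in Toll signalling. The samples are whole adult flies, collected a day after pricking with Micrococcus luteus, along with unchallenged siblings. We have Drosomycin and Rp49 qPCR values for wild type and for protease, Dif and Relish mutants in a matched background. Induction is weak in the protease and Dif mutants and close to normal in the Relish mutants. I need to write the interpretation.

The usual first move is to take Dif as the Toll control and Relish as the Imd control, then see which the new mutant resembles. Is there any reason to avoid that here?

Relish becomes a misleading negative control when a Drosomycin reporter is driven by Spätzle in S2 cells. There, induction can need both Dorsal and Relish without upstream Imd components. Labs differ on that, so with cultured cells I would check it by silencing Relish beside MyD88 and Imd. But this RNA came from adult flies, where Dif is the main Toll effector. The cell requirement does not carry over, and my controls behave as expected for adults.

I will do the ordinary analysis. For each sample, I will subtract the Rp49 Ct from the Drosomycin Ct, then subtract the mean difference for unchallenged wild type to get ΔΔCt. Provided both primer pairs amplify efficiently, relative expression is 2^(−ΔΔCt). If the pattern holds across biological replicates, I will write that the protease is needed for full Drosomycin induction, consistent with a role in Toll signalling.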